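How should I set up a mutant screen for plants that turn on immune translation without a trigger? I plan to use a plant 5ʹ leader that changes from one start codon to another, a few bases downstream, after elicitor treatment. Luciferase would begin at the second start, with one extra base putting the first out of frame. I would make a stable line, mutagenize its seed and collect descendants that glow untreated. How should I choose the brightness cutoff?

Light from such a reporter tells you that ribosomes began at the second start, and they can do that in a resting cell too. With the Arabidopsis PI4KIII β1 leader, a frameshift alone gives resting expression in agroinfiltrated Nicotiana benthamiana. Your parent line could likewise glow untreated and obscure your mutants, so settle the construct before the cutoff.

For that leader, adding just a Kozak context or just a 21-nucleotide spacer still leaves signal. Context, a 15-nucleotide spacer and frameshift together remove visible resting GFP and preserve induction. The leading explanation is that fewer ribosomes slip past the first start, with a weakening of the second start by the spacer as the runner-up.

1. Retain your entire leader. PI4KIII β1 has 576 nucleotides, and its last 86 cannot switch alone.
2. Place a strong Kozak context directly before the first start, such as an adenine-rich one with a purine at −3.
3. Insert five histidine codons and one thymine between the starts. With three native bases, the gap becomes 19 nucleotides. If your native gap differs, make sure the total is not divisible by three.
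4. Begin luciferase at the second start. Check that the junction has no additional start, and no stop in the first start's frame ahead of luciferase.
5. Compare this with frameshift-only, Kozak-only and 15-nucleotide-spacer-only versions, all sharing the same frameshift, in replicated dual-luciferase assays with and without elicitor. A simpler version will do if it is quiet and induces well.
6. Judge the final background in stable plants of your screening species, since residual expression in infiltrated N. benthamiana could reflect either defense against Agrobacterium or that host itself. Confirm that elicitation raises protein without raising mRNA.

Make the combined junction your default, mutagenize only a quiet, inducible line, and set the cutoff above that line's untreated range.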